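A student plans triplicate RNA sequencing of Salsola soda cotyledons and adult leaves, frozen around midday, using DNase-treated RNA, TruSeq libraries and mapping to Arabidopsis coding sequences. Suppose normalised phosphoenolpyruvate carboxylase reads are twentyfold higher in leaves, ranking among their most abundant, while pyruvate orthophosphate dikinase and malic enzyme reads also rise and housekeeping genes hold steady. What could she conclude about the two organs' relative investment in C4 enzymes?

My first thought is that she is counting transcripts, whereas investment in enzymes ultimately means protein. Translation and turnover can differ between organs, so how far could that mislead her? To erase a twentyfold difference, cotyledons would need to maintain about twenty times as much phosphoenolpyruvate carboxylase (PEPC) protein per transcript as leaves, with compensation in the same direction for the other two enzymes. That seems very unlikely. High C4 enzyme levels are established largely through high transcript levels, and the familiar regulation of PEPC and the dikinase by phosphorylation mainly adjusts their activity. Harvesting both organs around midday also limits differences due to daily rhythms. I would expect the protein ratio to differ from twenty, but to point the same way.

Next I wonder about mapping to a species as distant as Arabidopsis. Divergent reads will be lost, and related PEPC genes may be pooled or misassigned. However, both organs come from the same species, so the loss for any given transcript largely cancels in the comparison. Different isoforms could map with different efficiencies, but that would hardly put PEPC among the most abundant leaf transcripts while also raising two other enzymes of the same cycle. The steady housekeeping genes argue against a general normalisation artefact as well.

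I think she can conclude that adult leaves invest substantially more than cotyledons in expressing C4 enzymes, and very probably contain much more of them. Carboxylation, decarboxylation and substrate regeneration all rise together, which fits a shift from C3 or much less C4-like cotyledons to C4 leaves. She should report the twentyfold figure as a difference in relative PEPC transcript abundance, and would need protein or activity measurements to put a number on the enzyme difference itself.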